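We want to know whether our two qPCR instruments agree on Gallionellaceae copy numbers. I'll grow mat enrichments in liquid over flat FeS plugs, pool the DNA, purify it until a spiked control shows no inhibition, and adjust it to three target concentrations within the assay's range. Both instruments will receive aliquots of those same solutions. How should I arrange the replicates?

Iron carried into the PCR is the obvious worry, but your spiked control covers it.

Your cultures do let cells drift away from favourable conditions. Over a flat plug, iron oxidizers probably sink with their oxides to oxygen-starved FeS, and so make up less of the community. That matters when the answer depends on how well they grew. Here, though, both instruments see identical DNA at concentrations that you set, so poor enrichment cannot create a difference between them.

Keep your tubes, and put the replication into the measurement. Run each concentration in triplicate on both instruments on three separate days, sharing master mix and standards, and compare the paired log copy numbers.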